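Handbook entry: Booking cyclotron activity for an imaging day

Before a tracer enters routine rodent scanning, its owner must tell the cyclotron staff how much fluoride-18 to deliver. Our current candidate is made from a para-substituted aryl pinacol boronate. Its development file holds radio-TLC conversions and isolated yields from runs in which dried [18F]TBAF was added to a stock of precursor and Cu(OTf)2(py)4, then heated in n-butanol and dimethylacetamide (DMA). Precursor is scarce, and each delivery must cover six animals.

In every run on file, copper met the boronate before it met fluoride. At low loading this can cost about half the conversion, so those yields may inflate the booking. Establish the yield again as follows.

1. Dissolve 7 µmol of boronate (mg = µmol × molecular weight / 1000) in 300 µL DMA. Dissolve equimolar copper complex, about 4.9 mg, in another 100 µL. Separate vials let you control the order.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate, since this chemistry tolerates little base. Redissolve it in 200 µL n-butanol. This gives the final 1:2 alcohol-to-DMA ratio, and much less alcohol lowers conversion.
3. **Add the copper alone and stir for 5 minutes at room temperature.** This is the essential change. A copper–fluoride complex may form and ease transmetalation, although that is unproven.
4. Add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.
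5. Run replicates with and without step 3. Support for it is limited to one substrate, and its duration is not optimized. Do not count on it to rescue hindered, ortho-substituted precursors.
6. Keeping step 3, reduce boronate and copper together while conversion exceeds your target. Extra copper is a poor substitute, since it helps little and must be removed.
7. Select the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7), because product decays while it forms.
8. Confirm identity by HPLC co-injection. Use an authentic standard to verify separation from the protodeboronated arene, which may elute nearby and bind the same target.
9. Measure the decay-corrected isolated yield Y as a fraction, since TLC ignores purification losses. Book the sum of D × 2^(T/109.7) / Y over all six animals, plus a handling margin. Here D is each dose and T is the minutes from delivery to its injection.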